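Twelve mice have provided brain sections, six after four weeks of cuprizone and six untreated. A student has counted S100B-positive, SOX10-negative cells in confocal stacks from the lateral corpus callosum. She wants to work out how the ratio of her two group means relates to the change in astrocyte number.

A stained count equals the true number, N, times the fraction labeled, c. Her ratio is therefore (N₂/N₁) × (c₂/c₁), which gives the true change only when the fractions match. S100B catches nearly all GFAP-positive cells at the demyelinating midline but can miss about a third laterally, leaving c room to shift.

She should co-stain each group and count SOX10-negative cells showing GFAP only (G), S100B only (S) or both (B). Then c is at most (S+B)/(G+S+B) for S100B and (G+B)/(G+S+B) for GFAP. She needs the marker with high, matching fractions, probably GFAP here.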